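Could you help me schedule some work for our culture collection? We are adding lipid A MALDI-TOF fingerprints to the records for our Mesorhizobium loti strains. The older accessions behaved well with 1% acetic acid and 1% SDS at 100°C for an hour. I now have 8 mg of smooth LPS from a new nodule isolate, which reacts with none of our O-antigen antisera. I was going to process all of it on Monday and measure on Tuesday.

The lack of reaction with your antisera is what catches my eye. A different O-antigen may come with a different core, and that is suspected of making lipid A harder to release. The link rests on little evidence, and your isolate may behave normally. However, it could need something like four times the acid, SDS and heating, and a poorly released sample can still give a convincing fingerprint.

Keep most of your LPS back and move the measurement to Thursday. On Monday, treat a little beside an accession known to cleave. Run a silver-stained gel with matched treated and untreated loads, plus untreated LPS at 1:10. You want the ladder gone, or at least weaker than that dilution.

If it is, continue normally. If not, take hourly samples during four hours at 100°C in 2% acid and 2% SDS, moving to 4% of each only if necessary. Scale up the mildest successful treatment.

Should you escalate, purify a second batch and confirm the fingerprint using 6% acetic acid at 100°C for 1.5 to 4 hours. Check for lost phosphate or acyl chains, and record the conditions with the accession.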